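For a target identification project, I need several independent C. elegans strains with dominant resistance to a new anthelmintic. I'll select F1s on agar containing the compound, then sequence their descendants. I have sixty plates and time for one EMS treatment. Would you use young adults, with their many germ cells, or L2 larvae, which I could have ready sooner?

Counting target cells overlooks when their mutations will come into being. An adduct need not mispair the first time a polymerase passes it. Delivered in a nearly finished gamete, it may do so only partway through the offspring's development, so that an individual selected for its own phenotype has nothing to pass on.

With adults, you should expect many resistant F1s whose descendants are sensitive, probably because the mutation reached the drug's target tissue but not the germline. Your only treatment could leave you almost nothing to sequence.

Use the L2s, giving mutations time to become fixed within the parent. Their few germ cells might seem to promise huge families of identical mutants, but even L1 treatment usually gives five or fewer per family, against the thirty or so that immediate fixation predicts. Anything from L1 to L3 is acceptable, as the evidence favouring L2 within that range is thin. Distribute the parents so that each of your sixty plates receives separate broods, and inspect throughout laying. Single several survivors per positive plate, since some will be sterile, retest their F2, and sequence one resistant line per plate.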